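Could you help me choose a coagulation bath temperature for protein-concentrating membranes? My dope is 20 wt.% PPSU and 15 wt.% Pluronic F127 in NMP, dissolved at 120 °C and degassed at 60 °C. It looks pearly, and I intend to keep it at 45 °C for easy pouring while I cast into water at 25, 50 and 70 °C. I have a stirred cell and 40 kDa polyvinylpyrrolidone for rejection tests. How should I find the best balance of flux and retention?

A bath ranking obtained that way would confound bath temperature with separation already under way in your flask. Your formulation has two phases everywhere between 20 °C and NMP's boiling point, so adjusting the warm hold cannot help.

Fix the dope first. Cool it, gently stir in any layers, seal it and take it to about −16 °C. No duration is established, so begin with overnight, even if it gels. Stand it closed on the bench until it reaches 20–25 °C. It should become clear and free of lumps; otherwise, chill it longer. It stays usable only because it separates again slowly, so drop the 45 °C hold entirely.

Next, with the baths ready, cast replicate sheets promptly on room-temperature plates, randomizing the bath order. Watch a spare vial and stop if it clouds.

Finally, measure water flux at 1 bar and polyvinylpyrrolidone rejection. The hottest bath may approach double the flux while costing roughly five to ten points of rejection. Support for that expectation is limited, so confirm your choice with your own protein.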